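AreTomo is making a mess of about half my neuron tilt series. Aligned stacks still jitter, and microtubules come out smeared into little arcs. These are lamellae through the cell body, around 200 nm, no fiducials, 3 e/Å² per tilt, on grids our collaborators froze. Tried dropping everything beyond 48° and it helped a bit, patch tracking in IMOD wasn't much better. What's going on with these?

My best bet is incomplete vitrification, which is common in neuronal cell bodies. Crystalline ice changes contrast with tilt and can move under the beam, defeating both aligners.

Step through the bad raw stacks, looking for patches flashing dark or bright and, if sampling allows, FFT spots near 3.7 Å. If present, salvage any vitreous regions and ask your collaborators for sparser cells, back blotting and 5 to 10% glycerol for a few minutes before plunging. Have them try a lower concentration too and keep the lowest that reliably vitrifies, since excess glycerol costs contrast you need for alignment.

If the ice is clean, check the movies for blur from charging or cracked lamellae. Discard blurred tilts, and next time add relief cuts and a light sputter coat.

If individual tilts are sharp, correct for lamella pretilt, set AlignZ near the thickness in unbinned pixels, and exclude surface ice from IMOD patches.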